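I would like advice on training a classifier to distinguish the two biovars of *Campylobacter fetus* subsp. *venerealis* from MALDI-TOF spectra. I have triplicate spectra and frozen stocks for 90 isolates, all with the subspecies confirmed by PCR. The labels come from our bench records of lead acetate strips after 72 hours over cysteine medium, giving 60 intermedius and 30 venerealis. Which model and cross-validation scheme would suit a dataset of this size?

Each of your labels records whether a culture released enough H₂S to stain paper before someone looked. Biovar venerealis leaves it unstained, but at 72 hours so does roughly a fifth of intermedius. If that rate holds for you, your 60 positives imply about 75 intermedius isolates, so around half of your venerealis class could be mislabelled. Cross-validation would merely score the model against those same errors.

Repair the labels first. Revive the 30 negatives and repeat the test microaerobically at 37 °C, using a sealed container and an uninoculated control. Read at three and five days, and move anything that blackens into the intermedius class. That should recover most of the strays. Type those left by L-cysteine transporter PCR, assigning 714 bp to intermedius and 310 bp to venerealis. Alternatively, use PCR on all 30 directly.

The miss rate is not well established, so let your own retesting supply the true count. Then try a simple regularised model, keeping each isolate's replicates in one fold. You may first need more genuine venerealis isolates.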